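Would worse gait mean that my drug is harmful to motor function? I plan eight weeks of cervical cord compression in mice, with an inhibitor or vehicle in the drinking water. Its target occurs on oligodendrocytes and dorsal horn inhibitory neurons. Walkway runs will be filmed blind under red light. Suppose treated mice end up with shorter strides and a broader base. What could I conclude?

Best answer: You are inferring one property from a readout that also responds to another, and your groups could differ in both. An excess of the second then passes for an excess of the first. Geneticists meet this when DNA contact sequencing suggests extra copies of the inactive X chromosome, possibly just because of how it folds.

Stride corresponds to their read count, and pain to folding. Your target sits in pain circuitry, so increased sensitivity could make a protective drug appear damaging.

Compressed mice can be more capable yet more sensitive, with a cramped gait that is probably guarding. The evidence is thin, so test it. Run 0.4 g von Frey and tail flick tests with gait at baseline and every two weeks, in shams too. Assess capacity by final swim speed, because water relieves paw loading, and by three rotarod trials accelerating from 3.5 to 35 rpm. Save rotarod training for the endpoint, as it could double as rehabilitation. Claim motor harm only if those performances also fall.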